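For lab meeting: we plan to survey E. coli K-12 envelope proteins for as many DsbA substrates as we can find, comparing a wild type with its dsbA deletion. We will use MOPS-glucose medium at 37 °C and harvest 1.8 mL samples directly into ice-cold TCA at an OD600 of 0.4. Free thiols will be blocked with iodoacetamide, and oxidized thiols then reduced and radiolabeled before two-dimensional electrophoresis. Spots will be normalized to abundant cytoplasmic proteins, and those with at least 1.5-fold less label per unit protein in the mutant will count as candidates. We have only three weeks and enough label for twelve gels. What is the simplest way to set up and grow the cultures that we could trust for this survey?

The obvious setup is a shaken flask for each strain. However, the assay detects a substrate only if it stays reduced without DsbA. With a 1.5-fold cutoff, a protein is missed once its oxidation in the mutant exceeds 1 / 1.5, or about 67%, of the wild-type level.

Oxidation after harvest is largely stopped by cold TCA, and MOPS-glucose lacks the cystine that can oxidize periplasmic proteins in rich medium. Oxygen during growth remains. Aided by trace metals, it could slowly form disulfides in long-lived envelope proteins and hide real substrates. The cytoplasmic standards would give no warning because they are actively kept reduced, and one known substrate could score well while more readily oxidized ones were missed.

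Limiting oxygen should reduce this background. It should also preserve wild-type oxidation, since DsbB can pass electrons to menaquinone. However, strict anaerobiosis adds equipment and risks poor mutant growth, while any oxygen limitation changes which proteins are expressed. Committing every gel to low oxygen could therefore lose candidates too.

The plan is to grow both strains in nearly full, capped, unshaken tubes, alongside ordinary shaken flasks, using the same batch of medium. Two strains × two conditions × three independent cultures uses the twelve gels. Strains should be compared within each condition, with reproducible hits from either counted as candidates.

Two precautions are worthwhile. First, an unlabeled trial should confirm that the capped mutant is still growing at an OD600 of 0.4, with more headspace allowed for both strains if it stalls. Second, density should be followed without opening the harvest tubes, so that samples reach TCA without reaeration.

Strong substrates will very likely appear under both conditions. Additional candidates from the capped tubes are expected with only moderate confidence, because the extent of background oxidation here is unknown.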